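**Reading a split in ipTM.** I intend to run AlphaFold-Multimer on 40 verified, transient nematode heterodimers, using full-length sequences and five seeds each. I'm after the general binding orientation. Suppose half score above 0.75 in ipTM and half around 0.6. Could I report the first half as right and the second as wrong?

**Top answer.** That treats an algorithm's certainty as a measurement of correctness. The two can part company for answers that are only approximately right, so your lower half might hide useful orientations. The 0.75 cutoff is itself tentative.

With monomer-trained AlphaFold2, interface energy can outperform both pTM and interface pLDDT at separating near-native from wrong poses, probably because the wrong ones often barely make contact. Results are mixed across labs even there. Multimer may pack its mistakes more convincingly, so for you this is only a suspicion.

To settle it, predict similar solved complexes outside Multimer's training set. Relax them in Rosetta FastRelax with backbone and side chains constrained and ramping off, then calculate REF15 cross-interface energy. See whether energy or ipTM better separates medium-or-better models from incorrect ones, and fit the winner's cutoff before labelling either half.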